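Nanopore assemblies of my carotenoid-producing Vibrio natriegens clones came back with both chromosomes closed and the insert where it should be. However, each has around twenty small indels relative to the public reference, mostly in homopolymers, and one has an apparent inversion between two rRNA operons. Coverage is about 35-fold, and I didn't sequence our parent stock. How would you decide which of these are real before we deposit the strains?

Most of the homopolymer indels are probably nanopore errors, and some others will be differences your parent already carried. I'd send the parent and clones for Illumina sequencing at about 50-fold, using cultures grown from the stocks you will deposit.

Meanwhile, compare the clones. Shared indels are either inherited or systematic errors, so agreement alone doesn't make them real. If you have the raw signal, rebasecall with Dorado's super accuracy model and polish with the matching Medaka model. Then polish with the short reads using Polypolish and Pypolca, and run breseq on all samples against the reference plus insert. Variants supported by short reads but absent from the parent arose during construction. On a tight budget, Sanger sequence any indels in the insert or causing frameshifts, in both clone and parent.

The inversion could be a misassembly or real recombination between operons, and short reads won't settle it. Look for nanopore reads spanning each operon with at least 1 kb of unique sequence on both sides. Several supporting each new junction, with none supporting the old ones, make it real, while both kinds suggest a mixed culture. If spanning reads are scarce, test both arrangements by long-range PCR alongside the parent, since rRNA repeats can produce chimeric products. If it is real, deposit another clone.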